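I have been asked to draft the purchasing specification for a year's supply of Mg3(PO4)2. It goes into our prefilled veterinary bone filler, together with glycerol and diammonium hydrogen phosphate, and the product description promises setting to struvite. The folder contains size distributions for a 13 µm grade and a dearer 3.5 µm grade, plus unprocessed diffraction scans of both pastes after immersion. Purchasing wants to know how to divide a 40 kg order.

Before choosing quantities, I need to know which mineral each grade produces. Our filler gets all its water after injection. Fine powder probably chokes that supply, even in small defects, so the dearer grade could yield dittmarite and almost no struvite without reacting any further.

I will first run Rietveld fits for struvite, dittmarite, newberyite and leftover powder, obtaining three- and seven-day scans if they are missing. After dividing weight fractions by molar masses, I can compare conversion as product moles divided by the sum of product moles and three times the leftover moles.

If coarse paste handles acceptably, I will order only coarse powder. Otherwise my provisional split is 30 kg coarse and 10 kg fine, since that blend can inject more easily than either grade. Plateau forces in our own syringe, at matched salt and glycerol contents, will show whether fewer fines suffice.

The basis for this ratio is narrow, so I want fresh and stored pilot syringes checked for force and phases before we commit.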